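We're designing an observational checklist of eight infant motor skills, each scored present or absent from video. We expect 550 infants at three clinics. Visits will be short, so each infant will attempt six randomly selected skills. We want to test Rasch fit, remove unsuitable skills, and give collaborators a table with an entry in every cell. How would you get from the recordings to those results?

The delicate step is supplying values that nobody observed, when their pattern may later be used to judge a model. It is tempting to maximise the number of correct guesses. But a model also predicts how often its best guess will be wrong, and a table with too few exceptions contradicts it.

Real infants sometimes manage a harder skill while missing an easier one. Give each unattempted skill its likeliest score, and a quarter of your cells will follow the predicted order without fail. The fit test may react to this, and you could discard useful skills. On five-item questionnaires with similar random gaps, such filling can make Q1 reject a true model in most datasets, refitting notwithstanding. I'd suspect inflation for your checklist too, without assuming the same size.

Keep likeliest scores out of the analysis. Fit the observed scores by marginal maximum likelihood, and take your fit assessment and difficulties from there. For the shared table, use each infant's ability θ and each skill's difficulty δ to calculate p = 1/(1 + exp(δ − θ)), then draw "present" with probability p. Impute only for infants with at least five scored skills. Both routes should keep false rejection much closer to nominal. Confirm that before removing a skill, by simulating from your fitted model, masking two scores per infant and comparing rejection rates with those from the unmasked data.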